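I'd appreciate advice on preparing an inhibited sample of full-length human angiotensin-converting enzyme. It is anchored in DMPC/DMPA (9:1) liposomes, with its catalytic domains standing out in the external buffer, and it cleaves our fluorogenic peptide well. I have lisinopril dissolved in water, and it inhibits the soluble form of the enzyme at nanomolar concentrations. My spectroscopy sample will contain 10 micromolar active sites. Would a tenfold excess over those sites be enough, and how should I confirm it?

The natural first move is to add that tenfold excess to the liposomes you already have and check the activity. In your case, that is the right move.

I would hesitate if you had a hydrophobic inhibitor that reached a buried pocket through the bilayer. Such compounds can need far higher doses in DMPC/DMPA than in native-like lipids, possibly because they enter it poorly. But your catalytic domains sit in the buffer, and lisinopril binds them straight from water. You have no need for a second lipid mixture or a membrane penetration measurement.

1. Split one preparation into two portions. Bring one to 100 micromolar lisinopril and add the same volume of water to the other. Keep pH and chloride identical, and leave out chelators, because the enzyme needs its zinc.

2. Estimate occupancy as I/(I + Kd), where I is the free inhibitor concentration and Kd is the dissociation constant. Even with every site filled, about 90 micromolar remains free. With nanomolar affinity, that predicts essentially complete binding.

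3. Incubate both portions for an hour at room temperature so that binding can settle.

4. Assay an aliquot of each with your peptide. When you dilute the treated enzyme, keep lisinopril at 100 micromolar in the assay buffer so that the measurement represents your sample. Include protein-free liposomes as a blank for scattering and background fluorescence.

5. Subtract the blank from the initial slopes and divide the treated rate by the control rate. Expect very little remaining activity. If much persists, check the stock concentration and look for a contaminating peptidase.

6. Once inhibition is confirmed, record both spectra with identical settings, using the untreated portion as your reference. Also record lisinopril in buffer if it contributes a signal in your measurement, since most of the drug will be unbound.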